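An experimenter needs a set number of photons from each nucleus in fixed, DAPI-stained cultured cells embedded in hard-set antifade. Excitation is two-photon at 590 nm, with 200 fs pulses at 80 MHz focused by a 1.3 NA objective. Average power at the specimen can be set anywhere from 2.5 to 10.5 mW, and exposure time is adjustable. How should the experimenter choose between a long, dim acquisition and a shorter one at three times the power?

Most people would first borrow the cubic bleaching rule of some other dyes, calculate 3³ = 27 times faster fading, and choose the dim acquisition. To see why that misleads, follow the two things illumination does: it produces signal and it destroys dye.

1. Write the bleaching rate as k ∝ P^b, where P is power. In this preparation and range, b is greater than 1 and no greater than 2. Tripling P multiplies k by about 3–9, so budget for nine.

2. Write the signal rate as S ∝ P^1.7, which holds approximately below 7 mW. At that rate, tripling gives about 6.5 times the signal.

3. While fading is slight, collecting N photons takes a time t = N/S. The fraction bleached is about kt = Nk/S. The cost per photon is therefore set by k/S.

4. Tripling changes that cost by a factor between 3/6.5 and 9/6.5, or roughly 0.5–1.4. The cubic rule would have implied about four.

5. This calculated interval includes 1, so it cannot choose the winner. Moreover, the tripled power exceeds 7 mW, where signal gradually rises less steeply, mainly through reversible saturation. The real cost can exceed the estimate, and it has to be measured.

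6. Accumulated counts depend on how much dye a nucleus holds as well as on its exposure. Take a brief first image at one common low power to get each nucleus's brightness, B. Define x as its cumulative background-subtracted counts divided by B. Equal x then means equal light collected for a given amount of stain.

7. Image three fresh fields at each power until fading is measurable, keeping gain fixed and pixels unclipped. Plot the fraction of signal remaining against x. The higher curve has paid less for the same photons.

Keep valuable specimens at the usual power until this plot is in hand. Choose the short, bright acquisition if its curve coincides with or exceeds the other and structure is preserved. If it falls faster or causes damage, choose the long, dim one.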